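When does a sample stop reacting?

Microbiologists add mercuric chloride to sediment samples to end respiration before storage. Sometimes, for unknown reasons, metabolism survives, and leftover isotope-labelled substrate goes on becoming carbon dioxide. The vial then reports more respiration than had occurred when it was collected.

Botanists apply a known dose of a chitin fragment to roots and record the response. Meanwhile, root enzymes are trimming it into weaker pieces, so the dose on the label overstates what the cells receive.

In each case, conversion continues during an interval that the experimenter treats as uneventful.

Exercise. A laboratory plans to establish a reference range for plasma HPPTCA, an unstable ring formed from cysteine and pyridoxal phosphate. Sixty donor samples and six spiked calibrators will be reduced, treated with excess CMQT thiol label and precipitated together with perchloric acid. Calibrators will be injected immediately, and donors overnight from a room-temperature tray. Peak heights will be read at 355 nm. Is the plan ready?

Solution. The supposedly uneventful interval lies between acid and injection, and it differs for calibrators and donors. Unlabelled HPPTCA corresponds to the leftover substrate or intact chitin, and its CMQT derivative to their products. The acid resembles the poison in looking like a stop, but it actually allows HPPTCA labelling to proceed, probably by opening the ring. The calibrators will have barely reacted, whereas the donors will have reacted fully. The calibration slope will be too shallow and the reference range too high.

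Unlike the other two conversions, this one should be allowed to finish. The HPPTCA peak grows for about five hours at room temperature and is then stable for at least 48 hours. Cysteine's hardly changes, so it cannot serve as a check. Amend the plan so that every tube stands for five hours after acidification, unchilled, still acidic and with its excess CMQT. Then spin at 12,000 × g for ten minutes at 4 °C, and only then inject the first calibrator.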